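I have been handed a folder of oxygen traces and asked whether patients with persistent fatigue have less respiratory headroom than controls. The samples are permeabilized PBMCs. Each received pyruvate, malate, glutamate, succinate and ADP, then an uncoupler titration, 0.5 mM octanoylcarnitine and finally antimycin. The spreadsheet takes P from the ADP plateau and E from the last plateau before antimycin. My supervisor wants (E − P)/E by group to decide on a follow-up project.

Before comparing groups, I need to replace the E column. It was read after octanoylcarnitine, which can pull uncoupled flux down in these cells. Headroom in healthy PBMCs may be only about a tenth of E, with wide scatter, so losing a tenth of E could erase it.

I will take E from the optimized uncoupled plateau just before that injection, subtract the antimycin-resistant rate from both E and P, and recalculate (E − P)/E. Wherever E remains clearly below P, I will inspect drift and uncoupler dosing.

I cannot simply scale up the old values, because the effect is thinly documented and has no established size. I can estimate it in each trace as 1 − (after/before), using corrected rates beside the injection, although separating it from drift will require fresh runs with vehicle controls.

Nor will I interpret a downward step as defective fat metabolism. For that question, the follow-up needs a parallel coupled chamber given ADP and 0.1 mM malate, then octanoylcarnitine, then cytochrome c, with the low-malate rate subtracted from the final rate.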